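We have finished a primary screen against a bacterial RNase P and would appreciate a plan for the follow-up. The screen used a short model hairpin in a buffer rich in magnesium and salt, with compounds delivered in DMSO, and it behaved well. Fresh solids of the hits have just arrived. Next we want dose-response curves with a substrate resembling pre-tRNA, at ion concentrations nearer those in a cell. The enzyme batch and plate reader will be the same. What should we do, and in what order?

Leave the solids dry until you know how much DMSO the new reaction can take. The same enzyme can tolerate around 30% under screening conditions like yours and only about 2% under more native ones, so expect your screening level to suppress cleavage. Those figures rest on only a few bacterial assays, which is why you should measure your own.

Start with a compound-free series of 0, 0.5, 1, 2, 5 and 10% DMSO, using the exact follow-up substrate and buffer. Your ceiling is the highest level at which the initial rate stays close to the rate without solvent.

Compare that ceiling with the percentage you require, which is 100 × top dose / stock concentration. If you are within it, stay with DMSO. If not, raise the stock concentration or dissolve the solids in PEG 200, for which 10% final is a reasonable starting point. Make sure the compounds stay dissolved, and repeat the series with PEG.

Read your curves during the linear phase in the chosen solvent. Include solvent-free wells, since percent-of-vehicle values conceal a slowed reaction. Finally, confirm the hits by denaturing gel and direct binding, and expect their potencies to shift.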